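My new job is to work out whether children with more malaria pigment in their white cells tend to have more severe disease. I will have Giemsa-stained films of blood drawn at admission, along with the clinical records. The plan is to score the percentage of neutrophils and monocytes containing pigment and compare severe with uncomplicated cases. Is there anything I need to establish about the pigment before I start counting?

I know that hemozoin's origin matters when someone makes it and doses cells with it. Loosely controlled synthesis yields nanocrystals that, in one mouse macrophage line anyway, provoke more than an equal mass of parasite-sized synthetic crystals. Natural pigment can in turn provoke more than an acid precipitate of unrecorded size. That is why such experiments need careful synthesis, a size check and a natural comparator at the same heme dose.

Does any of that reach my slides? They are admission films, so the pigment formed during each child's own infection. Nothing is standing in for it, and I have no batch to validate.

What I need is ordinary good microscopy. I'll fix the number of cells to score per film, agree on how to tell pigment from stain deposit, and hide the clinical categories from the readers. A second reader can rescore a subset.

I'll count neutrophils and monocytes separately and relate each percentage to severity as planned, allowing for age and parasite density.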